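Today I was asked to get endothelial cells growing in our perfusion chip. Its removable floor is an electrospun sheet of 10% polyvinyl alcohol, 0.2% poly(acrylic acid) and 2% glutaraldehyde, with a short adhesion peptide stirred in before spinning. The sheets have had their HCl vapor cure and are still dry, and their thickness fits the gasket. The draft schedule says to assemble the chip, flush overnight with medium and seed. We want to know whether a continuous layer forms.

That flush would carry off the peptide, since curing secures only the fibers. I would get an intact floor with the poor adhesion of plain polymer. Before assembly or any rinse, I will immerse the dry sheets in 1 M NaOH for 12 hours at room temperature, handling it as a corrosive. This retains blended peptide without separate coupling. Afterward I will wash with medium until the pH holds at its fresh value. Retention under flow is unestablished, so I will check the sheet and effluent using fluorescent peptide.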